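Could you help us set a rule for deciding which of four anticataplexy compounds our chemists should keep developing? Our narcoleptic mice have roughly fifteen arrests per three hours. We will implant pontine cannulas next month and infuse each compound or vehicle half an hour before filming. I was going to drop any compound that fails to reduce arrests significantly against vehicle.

That rule could discard four good compounds. The cannula and vehicle infusion together can eliminate roughly 95% of arrests, taking your fifteen below one. A large increase would show, but hardly any benefit would.

Evidence for that figure is limited, so first count arrests in a few mice before surgery, after recovery and after vehicle. If vehicle counts approach zero, treat negative pontine results as uninformative. Rank compounds that reach the brain by intraperitoneal dosing, where saline controls stay near baseline. Postpone local testing until a pilot achieves a workable vehicle rate.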